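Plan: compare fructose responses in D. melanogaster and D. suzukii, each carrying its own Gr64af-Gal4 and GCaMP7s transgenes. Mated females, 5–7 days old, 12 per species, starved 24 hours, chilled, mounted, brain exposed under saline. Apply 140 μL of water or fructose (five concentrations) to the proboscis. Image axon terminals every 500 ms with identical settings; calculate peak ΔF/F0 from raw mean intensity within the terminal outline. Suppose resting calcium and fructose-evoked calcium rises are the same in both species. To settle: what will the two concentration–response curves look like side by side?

I'll follow the signal from calcium to the final ratio. Whatever happens to fructose at the proboscis, the calcium rises are stipulated to be equal, so any difference must enter afterwards. Calcium binds GCaMP7s, whose abundance depends on each species' own driver, reporter and insertion sites, and I have no reason to expect these to match. Heavy expression could buffer calcium and blunt a brief peak, but that is probably secondary with a sustained stimulus. The indicator is slow enough that 500 ms sampling should lose little in either species.

Next, some emitted light is scattered or absorbed by tissue. That loss multiplies baseline and response equally, as does indicator abundance, so both would cancel if the outline contained only GCaMP signal. But the raw mean also includes autofluorescence, stray light and detector offset. This background drops out of ΔF and stays in F0. The measured response is therefore the true response multiplied by G/(G+B), where G is resting indicator fluorescence and B is background.

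Could that matter? B would have to be small relative to G, or proportionally equal in both species, for me to ignore it. GCaMP7s is dim at rest and fine terminals fill only part of an outline, so background is probably substantial. As a rough illustration, with B at 100 and G at 200 versus 50, the same true 150% response reads as 100% versus 50%. Identical settings don't correct this, and the water control doesn't reveal it.

I therefore expect curves with similar shapes and half-maximal concentrations but different heights. The species with less resting indicator signal relative to background will look weaker by roughly the same factor at every concentration, and I can't say which beforehand. I would subtract nearby unlabelled background before calculating ΔF/F0, compare resting brightness, and check a non-sugar response such as KCl depolarisation. Normalised to their own plateaus, the curves should roughly overlap.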